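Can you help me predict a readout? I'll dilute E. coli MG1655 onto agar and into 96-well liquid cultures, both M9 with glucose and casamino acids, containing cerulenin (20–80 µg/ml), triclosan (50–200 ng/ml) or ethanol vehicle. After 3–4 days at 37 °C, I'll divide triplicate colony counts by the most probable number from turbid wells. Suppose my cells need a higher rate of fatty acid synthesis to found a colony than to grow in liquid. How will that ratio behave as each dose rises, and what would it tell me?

Both assays count single cells that go on to produce visible growth, one on a surface and the other in liquid. With vehicle alone, healthy MG1655 should give a ratio near one. Cerulenin inhibits the condensing enzymes FabB and FabF, while triclosan at these low concentrations inhibits FabI. If founding a colony requires faster fatty acid synthesis, increasing inhibition will cross the colony threshold first. Wells can still score positive despite slow growth, because three to four days allows ample time to reach turbidity.

One alternative is that any sublethal drug stress makes plating less successful. To mimic a large gap, however, it would have to stop most cells on agar while sparing them in the same medium as a liquid. Partial inhibition usually makes colonies smaller well before it makes them much rarer, so this is mainly a concern for modest gaps near the inhibitory limit. An unrelated inhibitor, such as chloramphenicol at matched liquid growth rates, would measure that contribution.

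Unequal exposure is another possibility, since cerulenin decays in warm medium and triclosan can adsorb to plastic. Either could shift a dose curve, but chemically different drugs are less likely to produce the same large artefact. Fresh media, with the drugs added to cooled agar, should limit the difference.

Under the stated supposition, the ratio should stay near one at doses that leave enough synthesis for both kinds of growth, then fall, possibly steeply, as colony counts drop while the most probable number holds up. Once liquid growth also fails, the ratio becomes uninformative, and plates without colonies supply only an upper bound. A decline with both drugs, well beyond the rough twofold uncertainty of a typical most probable number, would support a greater need for fatty acid synthesis in colony formation, and little decline with the unrelated inhibitor would strengthen the case that the need is specific.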